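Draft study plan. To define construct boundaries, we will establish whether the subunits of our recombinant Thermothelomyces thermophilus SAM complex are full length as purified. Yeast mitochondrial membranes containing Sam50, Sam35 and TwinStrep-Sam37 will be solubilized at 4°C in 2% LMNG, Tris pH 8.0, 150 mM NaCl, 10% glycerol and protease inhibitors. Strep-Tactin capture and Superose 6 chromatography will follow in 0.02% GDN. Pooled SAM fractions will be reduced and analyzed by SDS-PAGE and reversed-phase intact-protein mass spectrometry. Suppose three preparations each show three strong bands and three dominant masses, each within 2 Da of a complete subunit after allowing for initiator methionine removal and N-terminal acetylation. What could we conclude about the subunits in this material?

We have three preparations, each giving three strong bands and three dominant masses that match complete subunits within 2 Da. The bands alone would say little about the ends, because a gel can miss the loss of several residues and membrane proteins often migrate oddly. The masses are much more demanding. Removing even one glycine costs 57 Da, far outside the stated agreement.

Could the allowances hide a truncation? Methionine removal subtracts 131 Da and acetylation adds 42 Da, and both are ordinary processing events in yeast. A clipped chain would need a compensating modification of almost exactly the missing mass, which is implausible. Substitution by the host's own SAM subunits is similarly unconvincing, since their masses differ.

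Reversed-phase intact analysis is most comfortable with soluble proteins, and it assumes that the chains elute and ionize. A hydrophobic barrel such as Sam50 could stay on the column or be suppressed by detergent. Here, however, Sam50 gives a dominant, matching mass every time, so that difficulty has not prevented its measurement. A major, substantially shorter form that escaped detection should also have produced another strong band.

Purification does select what we see. The tag captures Sam37 molecules that retain their tagged end, and size exclusion may discard damaged complexes. That would matter for a claim about everything in the mitochondria, but your question concerns the purified pool. Nor could a nicked subunit pass as whole by holding together within the complex, because reduction and denaturation would separate its pieces.

I would conclude, with high confidence, that the predominant forms of Sam50, Sam35 and TwinStrep-Sam37 in this material are full length, apart from the stated N-terminal processing. This does not exclude traces of clipped protein or tell us whether the termini are ordered. Neither point weakens the answer you need, so record the complete encoded boundaries for these subunits and proceed without further terminal mapping.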